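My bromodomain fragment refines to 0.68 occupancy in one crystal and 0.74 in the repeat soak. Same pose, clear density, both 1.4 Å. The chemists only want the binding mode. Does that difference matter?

No, that difference doesn't matter. A gap of 0.06 is ordinary variation between soaks, and occupancy trades off against B-factors during refinement, even at 1.4 Å. The same clear pose in two crystals is good evidence for the binding mode.

Send the chemists the model with the cleaner density, along with a picture showing the key contacts, conserved waters and directions they can grow in. Tell them the pose was reproduced at about 70% occupancy, and that this figure isn't a measure of affinity.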